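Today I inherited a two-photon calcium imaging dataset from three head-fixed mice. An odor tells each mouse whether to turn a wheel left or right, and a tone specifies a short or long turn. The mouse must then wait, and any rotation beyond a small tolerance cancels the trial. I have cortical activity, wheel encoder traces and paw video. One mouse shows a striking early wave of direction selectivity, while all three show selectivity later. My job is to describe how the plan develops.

Passing the wheel tolerance only tells me that movements were small. That mouse could be nudging the wheel in the instructed direction, with commands or feedback producing the wave. Averaging the mice would carry it into my account of planning, so behavior comes first.

I'll extract wheel angle and each paw's luminance and centroid, referenced before the cues so that early twitches stay visible. Using accepted trials, separately for each mouse, I'll predict direction with cross-validated linear discriminant analysis across the cue and delay, and compare with shuffled labels. Decoding turn length will show how far any problem extends. I'll also inspect each paw against the neural time course, allowing for the calcium indicator's lag.

The deciding question is whether the wave appears in any mouse with uninformative motion. Where motion predicts direction, I'll label the tuning possibly movement-related and base planning claims on the other mice. Isometric pushing would need electromyography, and for sessions missing traces I'll say small movements remain unexcluded.

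Because the mice disagree, I'll then extract what they share.

1. For each area, I'll fit demixed principal component analysis, which separates activity by task factor, to each mouse and to the pooled cells. I'll cross-validate regularization and take enough components for most variance, perhaps 30.
2. I'll concatenate each component's time courses across conditions and keep pooled components with an absolute correlation of at least 0.6 with some component in every mouse. I'll try nearby cutoffs too.
3. I'll reconstruct each mouse's activity as FDX, where X is its centered activity and D and F are the retained decoder and encoder weights for its cells, then reassess selectivity.
4. I'll report the discarded components, their variance and which mouse drove them.

This filter removes real individual differences and keeps shared artifacts, so the resulting agreement is partly built in. Even a close match between nudges and the wave would remain a correlation in very few animals.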